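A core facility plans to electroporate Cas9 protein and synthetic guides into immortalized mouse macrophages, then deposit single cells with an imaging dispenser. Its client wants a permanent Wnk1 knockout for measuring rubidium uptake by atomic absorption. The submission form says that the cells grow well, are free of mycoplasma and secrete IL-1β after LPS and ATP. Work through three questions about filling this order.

**1. Which genotypes are likely to grow out?**

Expect wild types and heterozygotes. Complete WNK1 loss worsens chloride and potassium depletion, which favors NLRP3 activation, and the IL-1β response shows that this pathway works. Nulls probably undergo pyroptosis during expansion, however Cas9 is delivered or the cells are dispensed.

**2. What should the facility change?**

It should edit macrophages that lack NLRP3, ASC or caspase-1, since measuring rubidium uptake requires none of them. Around 20% of clones may then be null, so 30–40 should supply several. Staff should verify them by sequencing and immunoblot and provide controls from that same parent. The yield rests on sparse evidence and should be revised after the first plate.

**3. What if the client also wants to measure IL-1β release?**

The pathway must then stay intact, so deletion should come after expansion. Grow immortalized macrophages from floxed Wnk1 CreERT2 mice, apply 4-hydroxytamoxifen for 48 hours, confirm protein loss, and assay straight away with treated controls, without cloning.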